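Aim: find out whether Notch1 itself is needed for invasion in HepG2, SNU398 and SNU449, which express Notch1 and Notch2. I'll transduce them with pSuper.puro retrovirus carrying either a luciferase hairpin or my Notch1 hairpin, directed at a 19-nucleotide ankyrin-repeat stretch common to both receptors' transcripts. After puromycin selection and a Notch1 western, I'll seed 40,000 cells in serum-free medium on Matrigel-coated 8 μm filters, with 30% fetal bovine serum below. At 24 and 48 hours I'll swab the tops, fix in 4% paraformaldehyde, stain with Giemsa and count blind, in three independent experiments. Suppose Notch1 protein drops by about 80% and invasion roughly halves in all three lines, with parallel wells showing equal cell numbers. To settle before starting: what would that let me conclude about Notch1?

I start with what this hairpin can recognise. Its 19-nucleotide target occurs in both Notch1 and Notch2 transcripts, and all three lines express both. The silencing machinery should therefore cut both. Accessibility might make the efficiencies differ, but with Notch1 down by 80%, I would expect substantial Notch2 loss too, and a Notch1 western would not reveal it. Since Notch2 can also support invasion, that loss could explain some or all of the halving. Agreement across three lines doesn't help, because each receives the same dual knockdown.

I also wonder about partial matches to unrelated transcripts, which the luciferase hairpin cannot control for. These are possible with any single hairpin, but they would have to hit something important for invasion in all three lines, making them a less likely explanation than the perfect Notch2 match. Reduced growth or survival is an unlikely cause, given the equal cell numbers in parallel wells.

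So I could conclude that a hairpin targeting both receptors reduces invasion, probably through reduced Notch signalling, but not that Notch1 itself is needed. Notch1, Notch2 or their combined loss could be responsible. Before starting, I would switch to two independent hairpins against sequences unique to Notch1, blot for both receptors, and add a Notch2-specific knockdown for comparison. I would then restore hairpin-resistant Notch1 at near-normal levels. If both specific hairpins reduce invasion with Notch2 intact, and the rescue restores it, I could say that Notch1 is needed for full invasion in these lines.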